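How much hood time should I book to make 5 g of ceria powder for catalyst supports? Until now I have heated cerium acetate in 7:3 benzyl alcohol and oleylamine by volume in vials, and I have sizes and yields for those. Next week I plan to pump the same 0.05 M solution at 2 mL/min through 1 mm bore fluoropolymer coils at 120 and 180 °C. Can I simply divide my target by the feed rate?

That division assumes the reactor keeps running, and with only your solution in it, you should expect a blockage. Fix that before booking.

Add water at 1.5 mL/min through a cold T-junction and allow it to boil in the coils. The likely reason this helps is that steam drives the liquid reaction droplets through. Leave off any pressure regulator, since preventing boiling could take away the protection. Use 3 m per heated stage plus 3 m to cool, and anchor the discharge in a vented vessel behind the hood shield.

After ethanol and cyclohexane washes, budget on roughly a gram of powder per hour. That means five to six hours of collection, plus setup. If you need 5 g of actual oxide, allow nearer seven, because water, ligand and carbonate make up about a fifth of the weight. Thermogravimetry will give your own correction.

Fouling over long runs has not been characterized, so weigh equal-time cuts as you go. Also check that your supports can tolerate crystals around double the diameter of those from your vials.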